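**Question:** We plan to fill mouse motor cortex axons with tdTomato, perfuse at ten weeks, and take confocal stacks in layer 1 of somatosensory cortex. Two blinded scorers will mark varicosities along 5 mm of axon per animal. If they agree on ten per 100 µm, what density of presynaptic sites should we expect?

**Best answer:** You would be naming a structure from its silhouette. Anything else with that silhouette joins the count, however well your scorers agree. Microscopists meet this with septin proteins purified from bacteria, where neatly spaced lumps look like protein domains but are probably leftover lipid.

Your fill shows only volume, so a bulge around a mitochondrion, or an empty thickening, passes for a bouton. In preparations like yours, perhaps six of those ten are synaptic, though the evidence is thin and labs get mixed results. You can also miss synapses between swellings, so six isn't the answer either.

Don't assume a standard correction. Check some of your imaged axons by volume electron microscopy, measuring p, the fraction of varicosities with synapses, and s, the fraction of presynaptic sites that you detected optically. Your density is then 10 × p/s per 100 µm. Failing that, report ten varicosities per 100 µm, with a sensitivity range that states the values assumed for both fractions.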